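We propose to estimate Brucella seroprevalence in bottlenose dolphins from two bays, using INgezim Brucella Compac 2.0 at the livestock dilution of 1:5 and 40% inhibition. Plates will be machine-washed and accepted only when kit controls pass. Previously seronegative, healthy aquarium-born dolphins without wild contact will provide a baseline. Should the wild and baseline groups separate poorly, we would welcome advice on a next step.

Review. A failed kit would be the usual suspect, but your acceptance rule covers that. My concern is the inherited ratio of sample to reagent. In any competition format, material that merely interferes is indistinguishable from material that competes specifically, and a ratio that keeps interference low in one species may not in the next.

Dolphin serum at 1:5 probably interferes in just this way. Expect a fifth to a quarter of your baseline animals to read positive, and exposure in both bays to be exaggerated.

Your next step should be further dilution, and I would take it from the outset. Moving to 1:10 still leaves several percent falsely positive, while 1:40 begins to cost true cases. Specify 1:20 provisionally, as 5 µL serum in 95 µL diluent, with the same cut-off. Then run dozens of baseline sera and some culture-confirmed ones in duplicate at all four dilutions, which should show 1:20 clearing the former and retaining the latter.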